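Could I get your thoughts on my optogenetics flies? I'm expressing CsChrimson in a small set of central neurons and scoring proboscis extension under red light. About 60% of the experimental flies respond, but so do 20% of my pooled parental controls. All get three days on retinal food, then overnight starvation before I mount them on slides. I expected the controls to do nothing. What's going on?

My best bet is leaky expression from UAS-CsChrimson. It can express a little without Gal4, and the channel is sensitive enough for that to drive behavior in retinal-fed flies. Start by splitting your existing control data by parent, because a pooled 20% could be 40% in the UAS flies and zero in the Gal4 flies.

If the responders are mostly UAS flies, test that genotype with and without retinal. A leak response should largely disappear without it. Then run an intensity series, roughly 1 to 20 mW/cm² measured at the fly with one-second pulses, going higher if needed. Driven expression usually needs less light than leak, so choose the lowest intensity that separates the groups. Use each parent crossed to your background strain as controls, since the homozygous UAS stock carries twice your experimental dose.

If both parents respond, the next candidate is spontaneous extension, which is common in hungry, thirsty, restrained flies. Score sham trials with the light off. If the rate is similar, starve on wet tissue, allow an hour or two of recovery in a humid box after mounting, and let the flies drink their fill of water before testing. Shorten the starvation if the baseline stays high.

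If both parents respond only during illumination, they are probably seeing the light or being warmed by it. Flies do detect bright red light, especially when dark-adapted. Dim white background lighting reduces the startle, and shorter, weaker pulses limit heating.

For the next run, test all three genotypes with and without retinal, about 20 flies each, interleaving five light and five sham trials at least 30 seconds apart. Score videos blind and record latency, since driven extensions tend to follow light onset closely. Controls needn't reach zero, and 60% against 20% is encouraging provided the effect holds against each parent separately. If leak persists at every useful intensity, reduce the retinal or try CsChrimson at another insertion site.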